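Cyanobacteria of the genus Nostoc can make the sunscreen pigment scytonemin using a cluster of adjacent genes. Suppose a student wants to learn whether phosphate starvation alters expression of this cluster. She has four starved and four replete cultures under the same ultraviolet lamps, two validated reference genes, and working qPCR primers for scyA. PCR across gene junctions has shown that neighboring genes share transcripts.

It is tempting to assay scyA and call the result the cluster's response. However, genes that share a transcript can fall, rise or stay level under one stress. Internal promoters, premature termination and unequal decay are all possible causes, and junction PCR rules out none. The evidence for such divergence is limited and its frequency unknown, so agreement must be checked directly.

1. Tabulate all the genes by role: synthesis, tailoring, transport or regulation.

2. Design an amplicon within each. This step matters most. If cost forbids it, cover every role and transcription unit, include several synthesis genes, and narrow the claim to match.

3. Harvest both groups at the same hour daily, through starvation and preferably after phosphate is restored, because genes may respond on different days.

4. Measure scytonemin per cell and a stress indicator, such as photosynthetic yield, in those harvests. Physiology may run about a day behind RNA.

5. With efficiencies near 100%, calculate ΔCq = target Cq − mean reference Cq, then log2 fold change = replete ΔCq − starved ΔCq. Plot each gene over time with confidence intervals, without averaging across genes.

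6. Model ΔCq on gene, treatment, day and their interactions, with random effects for culture and RNA sample. Divergence appears in interactions containing both gene and treatment. A significant gene beside a nonsignificant one does not establish it.

7. For genes that seem to disagree, check whether starvation shifts the difference between their Cq values, a comparison free of reference-gene error. Verify surprises with another amplicon.

Describe a cluster-wide response only if the genes agree. Otherwise, present them separately and identify those that follow the pigment. A claim of no effect requires every interval to exclude a meaningful change. The student may rely on scyA alone once it has been shown to track the rest in this strain under phosphate starvation.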